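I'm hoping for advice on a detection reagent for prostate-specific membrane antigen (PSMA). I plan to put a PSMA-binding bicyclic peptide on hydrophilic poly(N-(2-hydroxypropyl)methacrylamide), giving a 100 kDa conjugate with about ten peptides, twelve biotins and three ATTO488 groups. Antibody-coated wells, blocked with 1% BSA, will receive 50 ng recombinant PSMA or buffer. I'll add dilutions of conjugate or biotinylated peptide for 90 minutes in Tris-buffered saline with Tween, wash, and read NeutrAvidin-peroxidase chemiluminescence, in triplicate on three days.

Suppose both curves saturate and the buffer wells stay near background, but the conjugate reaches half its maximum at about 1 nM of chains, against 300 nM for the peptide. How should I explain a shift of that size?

Start by putting the reagents on the same footing. At ten peptides per chain, 1 nM conjugate is 10 nM peptide, so the 300-fold shift is about 30-fold per peptide.

The conjugate also brings a backbone, dyes and extra biotins. Could those stick to PSMA? Buffer wells wouldn't reveal that, but the interaction would need roughly nanomolar strength and would have to survive detergent washes. That is unlikely for this hydrophilic polymer with so few labels. A peptide-free conjugate or competition with free peptide would confirm it. The twelve biotins mainly increase signal per bound molecule, which largely cancels when each curve is scaled to its own plateau, provided detection is linear.

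Depletion could affect the exact number. Your 50 ng is roughly 0.5 pmol, or 5 nM in 100 µl, although only part will be captured. The conjugate's midpoint may therefore partly reflect the amount of target, but that would understate its advantage.

I'd explain the shift as avidity. PSMA is dimeric and clustered on the well, so one chain can engage several sites, and a peptide that lets go can rebind while its neighbours hold on. The conjugate consequently survives washing and detection much better than the monovalent peptide. A 30-fold gain beyond peptide count is entirely reasonable. Report about 300-fold higher apparent potency per chain, or 30-fold per peptide, in this assay, without implying that each peptide's intrinsic affinity has improved.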